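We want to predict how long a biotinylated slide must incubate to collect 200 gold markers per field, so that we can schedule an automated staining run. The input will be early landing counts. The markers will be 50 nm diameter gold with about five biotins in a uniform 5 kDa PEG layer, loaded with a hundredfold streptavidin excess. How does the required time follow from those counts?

The natural first move is to extrapolate the counts and accept that time. Early on, net landings follow N = kCt, with particle concentration C and capture coefficient k, so t = 200/(kC). But k depends on marker activity. This coating lowers it roughly tenfold relative to shorter background PEG, stretching the schedule tenfold while particle size looks normal.

Coat instead with 3 kDa background and 5 kDa biotin PEG at 1575:1 and load with 170 nM streptavidin, or use 1.7 μM if lengths must match. Measure k after subtracting blocked-slide counts, and schedule from that value.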